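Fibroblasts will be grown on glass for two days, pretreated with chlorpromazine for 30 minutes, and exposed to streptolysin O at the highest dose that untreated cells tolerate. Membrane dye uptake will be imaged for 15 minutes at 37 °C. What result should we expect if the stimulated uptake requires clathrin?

Comments: The dose limit comes from untreated cells but will be applied to drugged ones. One treatment can reduce tolerance of another, and the resulting injury may contribute to the measured signal.

You might therefore see no reduction even if clathrin is required. In glia, chlorpromazine blocks uptake at low pneumolysin doses, but increases cytotoxicity and fails to block at higher ones, possibly because leakage or repair brings in dye. For your cells and toxin, this is a suspicion to test.

1. Run vehicle, drug, toxin and both together at several toxin doses, extending well below the planned one.
2. Count the propidium iodide-positive fraction in every group during imaging.
3. Judge inhibition only where toxin stimulates uptake, under about 5% of cells stain, and the drug adds no damage. If it adds damage, lower the toxin dose and retest.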